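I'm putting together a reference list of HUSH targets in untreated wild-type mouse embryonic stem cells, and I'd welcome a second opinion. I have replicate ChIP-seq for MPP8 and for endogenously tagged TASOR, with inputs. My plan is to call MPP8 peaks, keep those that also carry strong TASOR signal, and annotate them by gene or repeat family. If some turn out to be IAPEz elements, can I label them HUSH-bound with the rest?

Yes, you can. MPP8 misleads when it is used alone to follow HUSH between conditions: in mouse stem cells without WDR82, its share of reads grows at HUSH-bound IAPEz elements while TASOR binding shrinks. You are inferring no change in occupancy, and your requirement for strong TASOR already removes the MPP8-only sites. IAPEz elements that pass are genuine targets.

Call reproducible MPP8 peaks against input, apply your TASOR filter, and annotate what remains. Go ahead and release the whole list as HUSH-bound.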